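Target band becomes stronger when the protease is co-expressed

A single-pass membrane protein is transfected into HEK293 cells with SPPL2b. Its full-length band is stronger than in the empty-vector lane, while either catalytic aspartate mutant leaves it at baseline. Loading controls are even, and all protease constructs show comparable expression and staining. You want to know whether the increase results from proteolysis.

Possible cause: The protease may shelter the intact target through contacts that need its catalytic aspartates. Replacing either residue would then remove shelter and cleavage together, even with normal expression and localization.

Action: Add a PAL-motif mutant, which retains both aspartates, and an active control mutated near an aspartate. Test all constructs on a known substrate. Accept the PAL variant only if cleavage is undetectable and its expression and location are normal. From normalized target signals, calculate R = (mutant − vector)/(wild type − vector), with replicate uncertainty. In parallel, co-immunoprecipitate the pair and divide the protease signal by the target recovered. Check specificity with a relative from the same compartment.

Interpretation: An inactive mutant with R close to one shows that proteolysis is dispensable. Loss of the increase in all inactive mutants favors proteolysis only if binding survives. If binding also disappears, the test is inconclusive.

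Caution: Measure mRNA and preferably turnover before reporting stabilization. How often this problem occurs is unknown, and PAL substitutions may themselves disturb binding in your pair.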